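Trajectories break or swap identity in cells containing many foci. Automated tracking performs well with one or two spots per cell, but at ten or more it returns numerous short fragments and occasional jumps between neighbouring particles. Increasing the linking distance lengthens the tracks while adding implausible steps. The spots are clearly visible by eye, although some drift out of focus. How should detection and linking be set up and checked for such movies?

Fix detection first, then use a short linking distance with gap closing. Your fragments most likely come from missed detections as spots defocus, and a larger radius lets the orphaned tracks grab a neighbour.

- For detection, use a Laplacian of Gaussian detector with subpixel localisation and the diameter matched to your spots. Overlay detections without links, and lower the threshold until dim spots persist without background hits. Check late frames for bleaching losses.
- For linking, use a global assignment method, such as TrackMate's LAP tracker or u-track, within individual cell masks. Set the radius to about three times the root mean square step from your sparse cells.
- Allow gaps of one or two frames, with a radius only modestly larger. Disable merging and splitting unless foci really fuse, and never use interpolated positions as measurements.
- For acquisition, keep the linking radius below about half the typical nearest neighbour distance. If you can't, shorten the frame interval, since no setting will resolve truly ambiguous links.

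To see which problem dominates, inspect about 20 breaks and jumps. A visible but undetected spot implicates the threshold, a vanished spot means defocus, and two spots becoming one means overlap. A spot detected in both frames but left unlinked means the radius is too small.

For validation, superimpose movies of sparse cells to reach ten or more foci, and compare the resulting tracks with the originals. This also adds background, so it is a fairly harsh test. The step size histogram should tail off before your cutoff, and D should change little when you vary the radius by 25%.

Accept that some tracks will end, because a break does much less harm than a swap. Short tracks still give good pooled displacement statistics, whereas keeping only long ones favours slow particles. If you need long trajectories, use fast, small z-stacks when the motion allows it, or label fewer foci by photoactivation or sparse dye labelling.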